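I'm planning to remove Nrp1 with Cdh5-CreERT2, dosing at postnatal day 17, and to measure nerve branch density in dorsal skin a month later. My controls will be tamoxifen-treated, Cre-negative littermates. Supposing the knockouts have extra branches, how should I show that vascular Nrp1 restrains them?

Most people would confirm deletion in endothelial cells and stop there. That misses the perineurial cells sheathing the nerves, which this driver also recombines in dorsal skin. Attribute extra branches to "Cdh5-expressing cells" for now. Sort reporter-labeled cells from knockouts and gene-intact Cre-positive mice, and examine Nrp1 in the CD31-negative populations: perineurium, plus any Schwann or mural cells. If none both expresses and loses it, make your vascular claim. If any does, first reproduce the branching with an endothelial driver confirmed to spare those cells.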